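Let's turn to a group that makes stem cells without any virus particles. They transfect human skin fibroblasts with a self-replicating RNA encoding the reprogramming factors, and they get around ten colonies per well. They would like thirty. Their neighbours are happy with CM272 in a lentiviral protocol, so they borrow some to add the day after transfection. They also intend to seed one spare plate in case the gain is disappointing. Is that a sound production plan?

Ask yourselves what keeps the factors coming. That RNA has to copy itself in the cytoplasm. Now, CM272 switches on a fibroblast's type I interferon genes, whose job includes stopping foreign RNA from doing exactly that. Lose the RNA, and more accessible chromatin buys you nothing. So the outcome to plan for is zero, and the spare plate would fail along with the rest.

How sure are we? CM272 can wipe out colony formation with Sendai, another replicating RNA vector. The evidence there is thin, interferon is only the likely cause, and carrying the warning over to this system is a precaution.

Here is what I'd have them do. Keep production free of the drug, and size it at ten colonies per well. Assay OAS1, MX1 and MX2 in treated fibroblasts. If those go up, risk only three treated wells beside three vehicle wells, and track vector RNA and viability through week one. RNA disappearing from healthy cells points to antiviral restriction. And if they really want that tripling without integration, they should use the drug after episomal plasmids.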